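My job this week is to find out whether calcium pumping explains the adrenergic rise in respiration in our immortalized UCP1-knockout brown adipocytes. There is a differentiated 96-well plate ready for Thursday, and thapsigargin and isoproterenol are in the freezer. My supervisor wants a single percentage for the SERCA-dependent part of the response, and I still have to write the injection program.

I should start recording before any thapsigargin touches the cells. It can drive resting OCR upward without affecting the peak, so zeroing afterward, or against drug-only wells, could manufacture inhibition. I will program untreated readings (B), about an hour with 5 μM thapsigargin or vehicle (D), and then 100 nM isoproterenol through the peak (P). My percentage, from group means, will be 100 × [1 − (P − B)drug / (P − B)vehicle]. Should P − D drop while P − B holds, I will report a baseline shift with no demonstrated dependence.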